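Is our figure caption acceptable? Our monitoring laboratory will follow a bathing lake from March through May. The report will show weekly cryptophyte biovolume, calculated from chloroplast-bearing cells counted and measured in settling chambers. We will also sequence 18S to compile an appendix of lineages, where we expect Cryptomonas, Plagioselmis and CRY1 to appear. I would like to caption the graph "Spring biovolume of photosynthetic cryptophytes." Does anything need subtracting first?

Nothing needs subtracting. That caption becomes risky when a curve comes from 18S reads with only CRY1 and Goniomonas removed. Other plastid-free cells that bind cryptophyte probes can be plentiful in spring, and they conceivably add to the reads bearing algal genus names.

Your curve, however, comes from cells that each had to show a chloroplast to be counted. The sequences feed only the appendix, so finding CRY1 there changes none of the plotted values. Calculate biovolume as you normally do and keep the caption as written.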